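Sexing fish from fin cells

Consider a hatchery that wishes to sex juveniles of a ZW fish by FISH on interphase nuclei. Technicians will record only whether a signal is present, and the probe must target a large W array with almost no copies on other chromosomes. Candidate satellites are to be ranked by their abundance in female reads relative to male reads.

This ranking suits the task. It can overlook useful probes when Z and W are to be distinguished by signal position or strength, since repeats shared between chromosomes may have ratios near 1. Here, however, shared repeats would light up nuclei of both sexes and be useless. A large array essentially confined to W produces a strong female excess, placing the desired families near the top. Select high-ratio families with plentiful female reads, confirm them on fish of known sex as usual, and proceed with scoring.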